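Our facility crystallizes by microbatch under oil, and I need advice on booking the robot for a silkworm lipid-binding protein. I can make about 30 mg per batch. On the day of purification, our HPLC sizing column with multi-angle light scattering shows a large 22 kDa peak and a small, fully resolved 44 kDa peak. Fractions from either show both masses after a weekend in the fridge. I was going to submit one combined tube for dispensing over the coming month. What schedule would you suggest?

Book two sessions, each directly after a preparative sizing run: one on purification day and a movable one about three days later. Your species exchange slowly enough to be dispensed as different samples. Only one may crystallize, and it may lose that ability in storage, so a combined tube could miss it. The wait may also turn your minor dimer into the main species.

1. Put 10 to 15 mg aside at 4 °C. Keep it at several mg/mL if it stays soluble, because dilution favours monomer.
2. Separate the rest, discarding fractions between the peaks. Dispense each pool immediately and flash-freeze the excess in small portions.
3. Analyse the stored portion daily for at least three days at a fixed concentration and injection volume. Divide the dimer area by the total area of both peaks. Use the UV trace, since scattering overweights the dimer.
4. Continue until that value flattens, but stop early if void material increases or recovery declines. Look for proteolysis and disulfide linkage on reducing and nonreducing gels.
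5. With plates, oil and robot ready, separate the stored portion, concentrate and dispense without delay. This timing matters most. Give dimer and monomer identical screens, mass concentrations and temperatures, regardless of abundance.
6. Reinject each isolated pool after one and three days to see how quickly it drifts. Supply later sessions with newly separated or promptly frozen protein, and check a thawed portion on the column.
7. Label every plate with the species and time since elution. If a hit fails to repeat, try a fresh separation before altering the recipe. Keep inspecting for months, as better forms can appear late.

Support for this approach is qualitative and narrow, and an advantage over unseparated protein has not been established. Let your own time course set the second booking and your plates show which species works.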